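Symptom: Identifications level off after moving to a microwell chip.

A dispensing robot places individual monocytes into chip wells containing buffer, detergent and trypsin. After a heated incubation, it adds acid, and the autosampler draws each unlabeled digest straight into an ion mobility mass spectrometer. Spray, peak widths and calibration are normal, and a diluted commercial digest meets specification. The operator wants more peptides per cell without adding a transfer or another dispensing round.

A cysteine peptide is identified only if its mass matches the form being searched. With no reductant, cysteines can stay disulfide-linked or oxidize, and instrument tuning cannot retrieve them. Conventional reduction and alkylation would add handling and side reactions.

Remedy: Add dithiothreitol (DTT) to the existing mix and leave out the alkylating agent.

1. Dispense 1 µL per cell of fresh 1 mM DTT, 100 mM TEAB (pH 8.5), 0.01% dodecyl maltoside, 3 ng/µL trypsin and 1.5 ng/µL Lys-C. The second protease reduces missed cleavages. Treat these conditions as starting points.
2. Incubate for two hours at 50 °C, controlling evaporation.
3. Promptly add 3 µL of 0.5% TFA. At about pH 2, thiols reoxidize slowly. Chill until injection.
4. Disable fixed carbamidomethylation, or the recovered peptides will remain hidden.

Verification: Precursors may rise by nearly a fifth, but results vary between laboratories. Compare 0, 0.5, 1 and 2 mM DTT on one chip, using similarly sized cells, random injection order and no match-between-runs. Keep the lowest dose at which cysteine identifications plateau without harming totals or cleavage.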